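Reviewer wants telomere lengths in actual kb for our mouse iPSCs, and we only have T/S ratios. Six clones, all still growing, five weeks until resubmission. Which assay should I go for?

Go for a terminal restriction fragment (TRF) Southern on a pulsed-field gel. It gives fragment sizes in kb against a ladder, and it resolves laboratory mouse telomeres, often 30–100 kb or more, which bunch together on ordinary gels. A run takes about a week, leaving time for a repeat.

1. This week, order a DIG telomere detection kit and book a CHEF unit. Deplete any feeders, since their telomeres would contribute to the smear.
2. Make several agarose plugs per clone at about a million cells each, including the parental cells if available. Record passages, because iPSC telomeres change in culture, and save a pellet for matched qPCR.
3. Treat with proteinase K overnight at 50°C, inactivate with PMSF, wash thoroughly, and digest overnight with about 50 units of MboI per plug.
4. In week two, run 1% agarose in 0.5× TBE at 6 V/cm and 14°C, starting with 1–12 second switching for 16–18 hours and markers reaching 200 kb.
5. Depurinate, denature, transfer to charged nylon, probe, and image without saturation. Repeat with independent plugs in week three.

Report mean TRF length per clone alongside the blot. Give an estimated repeat length too, since mouse fragments can include roughly 10 kb of subtelomere, depending on strain and enzyme. If your samples share a background and vary widely in length, plot mean TRF against total signal for equally loaded lanes and subtract the zero-signal intercept. Otherwise, subtract 10 kb and label the result approximate.

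If you have no CHEF access, ask a telomere lab or service now. Otherwise, Q-FISH calibrated against cells of known repeat length is the best fallback, and is preferable if the reviewer cares about critically short ends. Avoid converting your T/S ratios with a published equation, because those don't transfer between labs or species.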